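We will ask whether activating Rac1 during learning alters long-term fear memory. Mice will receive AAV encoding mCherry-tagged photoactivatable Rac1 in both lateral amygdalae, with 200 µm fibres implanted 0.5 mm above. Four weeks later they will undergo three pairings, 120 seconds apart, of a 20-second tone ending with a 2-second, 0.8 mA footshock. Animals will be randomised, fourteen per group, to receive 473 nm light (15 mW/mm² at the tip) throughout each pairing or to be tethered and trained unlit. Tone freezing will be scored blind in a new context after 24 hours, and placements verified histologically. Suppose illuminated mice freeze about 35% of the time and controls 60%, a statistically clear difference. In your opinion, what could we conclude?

Both groups have the virus, surgery, fibres and tether, so the difference comes from turning on the light. What I need to weigh is whether light could do this without acting through Rac1.

I first wonder about heating or direct disturbance of the amygdala. A 200 µm fibre has a face of about 0.031 mm², so 15 mW/mm² amounts to only about 0.47 mW per side. That is delivered for three 20-second periods, with ample time to cool between them. I would roughly estimate warming of a tenth or two of a degree near the tip, and less half a millimetre below. Light-only effects on firing become a serious concern with sustained powers of several milliwatts or more. To take freezing from 60% to 35%, this small exposure would have to disrupt learning substantially, which seems unlikely. The construct's LOV domain, by contrast, is very light-sensitive and can plausibly be activated even after attenuation through that much tissue.

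I also consider whether the mice could see escaping light and learn it as part of the cue, leaving the tone alone less effective at test. That would require a faint glow to compete strongly with a tone paired with a substantial shock. Mice condition much more readily to tones than to lights, and ordinary opaque sleeves over the connectors leave little to see, so I doubt it explains a 25-point gap.

With placements confirmed, I would conclude that photoactivating Rac1 in the lateral amygdala during training impairs long-term auditory fear memory, measured at 24 hours. An illuminated group expressing mCherry or a light-insensitive construct would make the attribution more direct, but I would expect it to freeze like the unlit controls. The result does not distinguish weaker acquisition from poorer consolidation or faster forgetting; freezing during training and a short-term test in a separate cohort would help with that. Nor does it show that endogenous Rac1 normally plays the same role.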